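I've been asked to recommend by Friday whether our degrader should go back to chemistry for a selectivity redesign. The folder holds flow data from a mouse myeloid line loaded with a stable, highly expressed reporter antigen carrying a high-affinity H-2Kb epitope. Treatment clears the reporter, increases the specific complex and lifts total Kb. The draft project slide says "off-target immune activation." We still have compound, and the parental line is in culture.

Signing off on that slide could send a perfectly selective compound into months of redesign. It assumes that one epitope cannot move total Kb. But Kb needs peptide to leave the endoplasmic reticulum efficiently and remain stable. If supply is limiting, destroying hours of accumulated reporter at once could add surface molecules through entirely on-target activity.

I can't assume that explanation either, since the evidence for it is thin. I'll run degrader and vehicle on reporter and parental cells, sampling from 30 minutes to a day and including two hours. I'll measure reporter, complex, Kb and Db, which doesn't bind this epitope.

If only Kb rises, and only with the reporter present, I'll advise that this result gives no reason for redesign. If parental cells respond, I'll flag an antigen-independent effect. If both allotypes rise only in reporter cells, I'll look into other epitopes or consequences of target loss first.

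My replacement slide will show complex signal minus stained parental background, with totals alongside. Dividing by Kb would undersell the compound's activity.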